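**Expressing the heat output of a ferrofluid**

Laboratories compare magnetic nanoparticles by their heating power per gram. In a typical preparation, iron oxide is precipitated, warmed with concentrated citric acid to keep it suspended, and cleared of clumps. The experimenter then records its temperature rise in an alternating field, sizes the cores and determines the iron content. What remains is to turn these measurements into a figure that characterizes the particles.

Only iron in magnetic cores contributes appreciably to either heating or spontaneous magnetization. Warm citric acid often turns about half into complexes and minute fragments, so normalizing to total iron can halve the answer.

Instead, measure moment against field on frozen final fluid, subtract the diamagnetic contribution, and extrapolate the high-field line to zero field. Divide the intercept by aliquot volume and by a size-appropriate bare-core magnetization, roughly 50 A·m²/kg for 7–8 nm. Multiply this concentration by the heated volume, and divide power by the resulting mass. Because etching varies, compare every batch with its iron assay.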